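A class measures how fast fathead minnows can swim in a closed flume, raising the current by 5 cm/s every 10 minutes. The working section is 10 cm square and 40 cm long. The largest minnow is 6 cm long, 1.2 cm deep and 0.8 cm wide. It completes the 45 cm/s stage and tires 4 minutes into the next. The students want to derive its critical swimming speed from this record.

Such records arise because a fish tires partway through a stage, placing its limit between two speeds. Crediting the unfinished increment in proportion to time endured gives critical speed = last completed speed + increment × time endured / stage duration.

This would understate ability if the body filled much of the section, since even 9% can disturb flow and stroke, or if there were under four body lengths of room. Here the body occupies π × 1.2 × 0.8 / 4 = 0.75 cm² of 100 cm², below 1%, with nearly seven lengths available. The ordinary calculation therefore stands: 45 + 5 × 4/10 = 47 cm/s.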